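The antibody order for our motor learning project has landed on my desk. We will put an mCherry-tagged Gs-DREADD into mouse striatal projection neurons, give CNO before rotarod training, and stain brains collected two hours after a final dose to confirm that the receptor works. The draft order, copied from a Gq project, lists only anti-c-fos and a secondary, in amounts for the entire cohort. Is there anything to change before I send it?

A Gs-DREADD can be working while c-fos stays flat. In mouse AgRP neurons, two hours after 1 mg/kg CNO, it raises phosphorylated CREB (pCREB) without detectably raising c-fos, yet drives days of feeding. The Gq version raises c-fos and leaves pCREB apparently unchanged. Perhaps Fos needs a further signal that Gs does not supply there, or perhaps the protein is made in amounts too small to see.

Our striatal cells might well make c-fos, but I should find that out before buying in bulk. I need about three expressing mice on CNO and three on saline, all freely fed and handled alike. I will stain adjacent sections for both markers, with known positive tissue, and score the percentage of mCherry cells labelled in each mouse.

pCREB is my first choice, and its pilot difference and scatter will set the staining cohort, which also needs reporter-only mice given CNO. Rotarod numbers get a separate calculation. No mouse will be dropped for missing c-fos.

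Today I will order small vials of anti-pCREB and anti-c-fos, anti-mCherry in case the tag is faint, and matching secondaries. The bulk order waits for the pilot.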